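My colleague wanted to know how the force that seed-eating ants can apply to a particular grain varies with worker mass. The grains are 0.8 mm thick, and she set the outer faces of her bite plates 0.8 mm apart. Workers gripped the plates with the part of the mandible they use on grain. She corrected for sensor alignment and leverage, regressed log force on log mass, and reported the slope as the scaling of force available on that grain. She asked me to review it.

Her analysis is sound. Opening angle needs correcting when bites at a fixed gap are used to infer peak force. The best angle may then differ among size classes, and a shared curve can shift the exponent the wrong way.

Here the plates match the grain, so each worker was tested at the gape that the task demands. Any disadvantage at that gape belongs in the answer, and converting to peak force would credit workers with strength they cannot use on this food. She should keep the regression and report its confidence interval alongside the plate spacing.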